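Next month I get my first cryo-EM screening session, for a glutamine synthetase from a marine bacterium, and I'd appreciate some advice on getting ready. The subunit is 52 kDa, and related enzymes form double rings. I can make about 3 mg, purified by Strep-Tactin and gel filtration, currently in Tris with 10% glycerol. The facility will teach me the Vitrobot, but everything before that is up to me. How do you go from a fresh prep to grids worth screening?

Aim to freeze fresh, glycerol-free protein straight from gel filtration, having checked it by negative stain. A dodecamer would be about 620 kDa and easy to see, and 3 mg is plenty at 3 µL per grid.

I'd rehearse this once now, then repeat it just before the session:

- Run Superose 6 Increase, or Superdex 200, in 20 mM Tris or HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2. Glycerol reduces contrast, while magnesium often stabilises these enzymes.
- Keep the centre of the peak, check it by SDS-PAGE, and see whether it survives overnight at 4 °C. If it aggregates or dissociates, try 300 mM NaCl.
- Ask the facility for negative stain at about 0.02 mg/mL. You want uniform rings and two-layered side views. Mass photometry is a quick alternative for checking assembly.
- Concentrate to about 3 mg/mL, and spin for 10 minutes at top speed in a cold microfuge just before freezing.

On the day, make about eight grids, covering 0.5, 1.5 and 3 mg/mL. Freshly glow-discharged Quantifoil R1.2/1.3 grids, 4 °C, 100% humidity and blots of 3 and 5 seconds are sensible starting conditions. Use the last two for your most concentrated sample with a little detergent, such as 0.005% LMNG, because rings often adopt one orientation at the air-water interface.

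At screening, look for thin ice with closely spaced, separate particles in several views:

- If you see only top views, try other detergents or collect with a 30° tilt.
- If holes are empty, raise the concentration or use a thin carbon support with about tenfold less protein.
- If rings are broken despite good negative stain, try detergent or graphene oxide, then mild crosslinking.

Ask now who supplies and clips the grids. Bring spare buffer for dilutions, and keep a few frozen aliquots in glycerol, so a failed prep costs you only a gel filtration run.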